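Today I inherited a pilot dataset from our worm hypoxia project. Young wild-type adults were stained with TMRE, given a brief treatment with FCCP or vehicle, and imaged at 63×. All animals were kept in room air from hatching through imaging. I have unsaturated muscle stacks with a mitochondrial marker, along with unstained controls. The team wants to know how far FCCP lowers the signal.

TMRE readings need extra care after severe hypoxia, when stained protein aggregates can add bright puncta and disguise a loss of potential. These animals had room air the whole time, and such puncta are rare in normoxia, so the ordinary analysis applies.

I'll subtract the unstained background, outline mitochondria from the marker, and measure TMRE across the full mask in the in-focus slices. Then I'll express each worm's value relative to the same-day vehicle group and read a decrease as depolarization. There is no reason to add a spot exclusion step.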